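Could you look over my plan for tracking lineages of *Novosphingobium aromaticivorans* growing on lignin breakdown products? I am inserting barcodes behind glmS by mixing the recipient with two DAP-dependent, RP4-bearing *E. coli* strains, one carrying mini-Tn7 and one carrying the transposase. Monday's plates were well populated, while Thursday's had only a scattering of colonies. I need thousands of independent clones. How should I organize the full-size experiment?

Counts like these arise because three-strain Tn7 matings are inefficient and erratic in this species. Before scaling up, add a DAP-dependent fourth strain carrying the conjugal helper pEVS104. It improves recovery, for unknown reasons, although your donors already encode RP4. Combine washed OD600 3 suspensions: 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. Mate on DAP agar for four hours at 30°C, then select without DAP. If yields remain inadequate, pilot pre-expressing tnsABCD from a curable plasmid in the recipient, although that evidence covers only *Rhodobacter*.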